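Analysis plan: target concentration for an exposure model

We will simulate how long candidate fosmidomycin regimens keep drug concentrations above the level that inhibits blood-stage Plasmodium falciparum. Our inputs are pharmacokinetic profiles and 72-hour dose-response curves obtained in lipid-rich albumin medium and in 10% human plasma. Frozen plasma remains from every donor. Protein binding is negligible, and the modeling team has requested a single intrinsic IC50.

We will supply medium-specific IC50s, because a binding correction misses prenol salvage. Drug-treated parasites sustain prenylation with external lipid, probably geranylgeraniol, and 10% plasma provides enough to raise the IC50 about threefold over delipidated plasma. Evidence for that factor is thin, so we will measure it.

Each donor's plasma will be tested whole and delipidated in the same run. Extracted portions will be dialyzed, and their medium will receive 30 µM palmitate, 30 µM oleate and 6 µM cholesterol. Their twofold dilutions will extend sixteenfold around one third of the whole-plasma IC50, widening until both plateaus appear. We will average log[IC50(whole)/IC50(delipidated)] across donors and back-transform. An arm with 5 µM geranylgeraniol and higher drug concentrations will confirm rescue.

Simulations will be repeated with each medium's IC50, and any change in regimen ranking will be reported. No value will be labeled intrinsic, since both albumin and delipidated cultures still support salvage. We will not extrapolate the ratio to undiluted blood, and an effect on patient treatment remains unestablished.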